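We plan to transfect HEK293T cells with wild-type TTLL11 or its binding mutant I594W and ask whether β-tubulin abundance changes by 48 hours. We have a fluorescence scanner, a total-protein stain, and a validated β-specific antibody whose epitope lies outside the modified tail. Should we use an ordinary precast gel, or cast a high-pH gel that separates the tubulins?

Measuring a band in a crowded part of a lysate lane does invite counting its neighbours. These very cells contain an unidentified TTLL11 substrate between α- and β-tubulin, which stays glutamylated with binding mutants. On blots with the glutamate-chain antibody polyE, it makes those mutants look active unless β is located separately and the middle band excluded.

To interfere, however, a neighbour must both run nearby and be detected. Your antibody recognises β-tubulin itself, so that substrate contributes nothing, wherever it runs.

Take the precast gel. Load within the linear range, draw one box around the β signal, and divide by the lane's total protein.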